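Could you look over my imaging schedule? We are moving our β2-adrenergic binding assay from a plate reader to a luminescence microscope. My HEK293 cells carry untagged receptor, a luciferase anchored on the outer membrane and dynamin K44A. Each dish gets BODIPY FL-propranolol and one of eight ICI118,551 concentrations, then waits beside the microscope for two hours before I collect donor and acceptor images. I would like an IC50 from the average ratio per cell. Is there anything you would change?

Yes, keep the dishes on ice for those two hours. At room temperature, expect low ICI118,551 doses to push the ratio upward and distort your IC50, even with K44A. Your camera, like the reader, is sensitive to surface receptor abundance, and K44A only blocks internalization. The drug may bring additional receptors out, though this remains untested.

Stagger the dishes, then add substrate and image each immediately, keeping exposures short to limit warming. Include tracer-only dishes, and confirm that the weakest doses do not exceed them before fitting. Report your IC50 as a cold measurement.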